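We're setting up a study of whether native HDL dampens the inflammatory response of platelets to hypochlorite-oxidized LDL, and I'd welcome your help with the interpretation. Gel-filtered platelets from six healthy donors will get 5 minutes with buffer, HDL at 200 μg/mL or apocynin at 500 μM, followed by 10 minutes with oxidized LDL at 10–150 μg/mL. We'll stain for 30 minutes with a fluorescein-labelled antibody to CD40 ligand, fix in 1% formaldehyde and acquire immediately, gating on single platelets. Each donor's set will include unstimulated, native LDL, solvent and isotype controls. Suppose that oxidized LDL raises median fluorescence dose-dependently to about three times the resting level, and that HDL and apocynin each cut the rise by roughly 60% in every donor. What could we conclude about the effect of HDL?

The fluorescence reports antibody bound to single platelets, and hence the CD40 ligand accessible on their surface. Nonspecific binding or fluorescence from adherent oxidized LDL could add signal, but would also appear in treatment-matched isotype controls. If HDL had no effect, its curve would overlie the buffer curve, rather than fall below it in all six donors.

Shedding could hide signal, since cleaved ligand goes uncounted. However, HDL would have to remove an extra 60% of the induced ligand within about 40 minutes. Shedding normally proceeds over tens of minutes to hours and follows activation, and there is no good reason to expect native HDL to accelerate it that much. Reduced exposure is far likelier.

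HDL might also intercept oxidized LDL or quench its chloramines. This could contribute appreciably, but it concerns how HDL protects and would leave the reduced response real. Matching inhibition by apocynin does not establish a shared NADPH oxidase pathway, particularly as 500 μM apocynin has other antioxidant actions.

The straightforward conclusion holds: native HDL at 200 μg/mL reduces the oxidized LDL-induced rise in platelet surface CD40 ligand by about 60% in vitro, supporting a dampening of this inflammatory response. Whether HDL acts on the platelet or on the agonist remains a follow-up question.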